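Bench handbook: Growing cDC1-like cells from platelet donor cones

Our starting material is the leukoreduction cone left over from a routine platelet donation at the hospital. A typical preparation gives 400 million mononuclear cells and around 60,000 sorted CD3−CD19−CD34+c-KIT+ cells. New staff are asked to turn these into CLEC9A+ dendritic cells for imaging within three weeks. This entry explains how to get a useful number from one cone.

1. On day −1, trypsinize (0.05%) and irradiate human bone marrow mesenchymal stromal cells (16 Gy) and OP9-hDLL1 (30 Gy). Combine 2,250 of the former with 750 of the latter in each round-bottom 96-well. This choice matters most, giving about tenfold more live cells than the customary OP9/OP9-hDLL1 layer, and a richer cDC1-like fraction.
2. On day 0, wash off loose feeders and add 1,000 progenitors per well. Omit the pre-expansion used for cord blood, because platelet donors are not mobilized and their progenitors may not multiply without stroma.
3. Use IMDM containing 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol. To support growth and differentiation, add 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF.
4. Renew half every six to seven days to replenish cytokines.
5. Collect between days 14 and 21, anticipating about 100,000 cells per well. Sort before imaging, as cDC2-like and monocytic cells also develop.
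6. Include OP9/OP9-hDLL1 control wells initially, because the advantage has not held in every lab.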